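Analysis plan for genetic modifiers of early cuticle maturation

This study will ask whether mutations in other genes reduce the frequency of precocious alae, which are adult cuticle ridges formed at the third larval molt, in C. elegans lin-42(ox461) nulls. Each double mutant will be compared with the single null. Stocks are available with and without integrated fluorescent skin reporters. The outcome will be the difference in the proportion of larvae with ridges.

Base the primary comparison on strains without reporters. In the single null, early alae are nearly universal, yet scm::gfp (wIs51) makes them rare and mlt-10::gfp (mgIs49) leaves them in roughly one animal in four. A reporter present only in the double mutant could pass for a suppressor, while wIs51 in both strains would leave almost nothing to suppress. Where seam cells must be labeled, use elt-5::his-24::mCherry (gaIs233), which retains the single null's frequency.

Rear strains in parallel at 20°C, sparse and continuously fed on OP50. Stage by vulval invagination and grade at least 20 per strain under differential interference contrast. Report the proportions with any alae and with complete alae.

A coauthor asks, "How far can we trust gaIs233, and what if it lets us down?"

Trust it for frequency in the single null. That assurance doesn't automatically extend to double mutants, so compare each marked double with its unmarked siblings on both proportions. Agreement rules out large interference. Wherever they disagree, drop the marked data and report the unmarked result.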